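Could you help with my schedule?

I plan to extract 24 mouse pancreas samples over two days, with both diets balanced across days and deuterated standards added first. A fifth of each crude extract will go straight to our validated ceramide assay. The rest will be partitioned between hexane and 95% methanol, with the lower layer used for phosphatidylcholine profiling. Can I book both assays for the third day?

Day-to-day variation is the obvious concern, but balancing the diets keeps it from masquerading as a diet effect.

Discarding a layer does raise the question of what goes with it. Some protein complexes, for instance, precipitate on ice and are thrown out with the pellet. In a 2:1 hexane/methanol partition, the casualty is ceramide, whose signal drops by about a quarter at 2% water and over half at 5%, relative to anhydrous methanol.

That loss requires the measured ceramide to pass through the partition, and yours never does, because its aliquot comes off beforehand. The phosphatidylcholine that does pass through favours methanol. Keep your solvents as they are, and book both assays for day three.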